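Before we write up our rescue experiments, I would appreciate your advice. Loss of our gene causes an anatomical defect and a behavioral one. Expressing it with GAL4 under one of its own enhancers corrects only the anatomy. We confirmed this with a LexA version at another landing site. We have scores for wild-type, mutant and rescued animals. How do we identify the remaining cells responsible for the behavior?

The usual move is to add broader drivers until behavior returns, but this assumes your present driver is harmless. Its enhancer fragment may disrupt the behavior even in normal animals, concealing rescue while anatomy recovers fully. Your LexA confirmation would share that fault.

Add the missing group first: each driver without an effector, in animals with an intact gene, at rescue copy number. Score both traits against matched noncarriers. A behavioral defect with both drivers implicates the fragment and means your weak rescue cannot locate gene function.

Then replace the driver with one from an unrelated locus, preferably sparse, after verifying that it overlaps your candidate cells and causes no defect itself. Keep the same rescue effector and omit the suspect fragment altogether. If behavior recovers fully, and knockdown with this driver reproduces the defect, look for the site of action among its gene-expressing cells.

Nobody knows how common this interference is, as the evidence is narrow. Should your drivers prove normal alone, investigate additional cells, timing, dose, isoform and background.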